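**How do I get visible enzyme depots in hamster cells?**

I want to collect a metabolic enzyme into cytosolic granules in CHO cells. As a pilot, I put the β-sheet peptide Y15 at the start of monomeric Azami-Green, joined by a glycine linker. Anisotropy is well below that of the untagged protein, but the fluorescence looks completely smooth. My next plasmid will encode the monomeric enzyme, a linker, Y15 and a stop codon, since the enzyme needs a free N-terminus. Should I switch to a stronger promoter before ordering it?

**Best answer**

Change the constructs first. Your pilot is probably clustering already. Closely packed fluorophores exchange energy and lower anisotropy even when their clusters are too small to see. Visible granules also appear to require the cargo to oligomerize, probably because that ties fibrils together. A stronger promoter would not give a monomer those contacts.

Your planned enzyme fusion has a separate weakness, because Y15 can assemble badly when it ends the chain.

1. Build a scaffold from Y15, a short glycine linker and tetrameric Azami-Green, in that order. Check where its granules form, and add a nuclear export signal if they are nuclear.
2. Co-express your client as enzyme, linker, Y15, HA epitope, stop. HA takes the tag off the very end while leaving the enzyme's N-terminus free. Use the full fifteen-residue tag in both proteins.
3. Test that client against the tail-free version at equal expression, with an N-terminally tagged version as an assembly reference. The HA fix has little evidence behind it and no known mechanism, so do not assume another epitope will do.
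4. Prepare untagged controls and controls whose tag has a strand-breaking central proline substitution.
5. For fluorescent constructs, remove untransfected-cell background from the parallel (I∥) and perpendicular (I⊥) channels. Compute r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G is your detector correction, and compare each fusion with its own untagged cargo. Smooth cells with lowered r suggest tiny clusters. Smooth cells with unchanged r call for a look at tag position and expression.
6. Verify recruitment by precipitating the client through HA and looking for the scaffold, or by checking that both enter the lysate pellet while controls remain soluble.

Expect solid-like depots with very little exchange. They will not suit you if the enzyme must later be released.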